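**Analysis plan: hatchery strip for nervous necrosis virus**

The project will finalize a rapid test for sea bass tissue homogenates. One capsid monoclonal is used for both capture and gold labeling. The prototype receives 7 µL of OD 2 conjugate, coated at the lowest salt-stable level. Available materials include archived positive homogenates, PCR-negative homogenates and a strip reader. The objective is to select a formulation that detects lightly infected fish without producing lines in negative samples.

**Rationale.** Line intensity counts only labeled virus that still has a site free for capture. With a shared antibody, the conjugate can use up those sites during migration. Increasing antibody per particle or particles per strip may therefore lower the reading, even for a washed conjugate and a many-copy capsid. Simply maximizing detector is unsafe, and varying one factor alone could miss the best combination.

**Uncertainty.** No direction will be assumed. An assay may peak around OD 0.5 or strengthen until background becomes limiting at OD 4–6. Support for masking is limited and laboratories differ, so its relevance will be checked here.

**Procedure and analysis.**

1. The reference loading will be confirmed as the smallest antibody dose that holds A540/A620 near 3 when OD 1 gold is challenged with salt.
2. Blocked, washed conjugates will be prepared at 0.5, 1, 1.5 and 2 times the reference. Spectra will identify aggregated preparations.
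3. All four will be crossed with OD 0.5, 1, 2, 4, 6 and 8 at a constant 7 µL. Nominal antibody per strip, in µg, will be calculated as loading (µg/mL at OD 1) × OD × 0.007 mL.
4. Each condition will receive negative, weak positive and strong positive homogenate, at least in duplicate.
5. The primary analysis will map weak-positive intensity and background over both factors, because low antigen levels should be most vulnerable to detector excess.
6. The stable condition with the highest signal and clean negatives will be selected. A boundary optimum will trigger additional levels in that direction.
7. If signal remains inadequate, more capture antibody and alternative running buffers will be evaluated.

**Interpretation.** A decline with increasing detector at constant antigen will be reported as consistent with masking. An increase after sample dilution will be treated as possible antigen excess or matrix interference.

**Confirmation.** Detection limits for the prototype and the selected formulation will be estimated from replicated serial dilutions, since a darker line alone does not establish better sensitivity.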